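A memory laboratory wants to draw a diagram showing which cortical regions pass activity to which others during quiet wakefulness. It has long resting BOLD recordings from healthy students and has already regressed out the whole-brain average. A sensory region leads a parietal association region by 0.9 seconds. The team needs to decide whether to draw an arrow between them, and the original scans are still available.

Each region's BOLD signal is its input passed through a local vascular response. Approximate that response by a delay h, and let n be neural timing. Then

observed lag(B−A) ≈ (nB − nA) + (hB − hA).

Since h varies by seconds, simultaneous activity could produce the whole lag. Arterial arrival differences, at most about half a second, probably contribute less. Every network's signal passes through the same local vessels, so removing the global signal, even with voxelwise shifts, leaves h behind.

To approximate h, filter the original scans to 0.01–0.1 Hz and upsample to 0.2 seconds. Find each voxel's shift g within ±6 seconds maximizing corr[voxel(t+g), gray matter mean(t)]. Keep peaks above about 0.3, validated against an autocorrelation-adjusted null. Average g within regions, giving

nB − nA ≈ 0.9 seconds − (gB − gA).

A remainder near zero supports no arrow. Even a reproducible remainder is tentative, because g may include neural timing. Results differ among laboratories, so check that lags under synchronous stimulation, or within individual networks, correlate with g before trusting this correction.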